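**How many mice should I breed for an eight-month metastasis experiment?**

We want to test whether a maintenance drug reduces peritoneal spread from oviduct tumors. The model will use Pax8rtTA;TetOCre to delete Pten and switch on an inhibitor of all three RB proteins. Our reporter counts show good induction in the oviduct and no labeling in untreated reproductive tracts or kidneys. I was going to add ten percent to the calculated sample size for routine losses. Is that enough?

**Best answer:** First establish that these animals can reach eight months. Your counts cover promoter-positive organs, but survival depends on every organ the mutations could damage. This driver is active in thymic epithelium without induction, even when the reproductive tract is clean. RB family inhibition makes that epithelium proliferate until breathing fails, so you could lose most of the cohort in a couple of months, before widespread metastasis.

Start with thymic sections from never-treated reporter mice, alongside treated ones. Count what proportion of keratin-positive cells carry the label. The leak is only thinly documented, so confirm it in your colony.

If it is present, run a small pilot of the complete genotype with and without doxycycline. Set humane endpoints for breathing difficulty, and compare thymic weight and histology with Cre-negative littermates through your intended follow-up.

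If overgrowth develops, neither extra mice nor less doxycycline will rescue the design. Validate an Ovgp1-based driver, or recombine oviduct organoids in culture and implant them in the ovarian fat pad. Then calculate cohort size from that model's metastasis rate and losses.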